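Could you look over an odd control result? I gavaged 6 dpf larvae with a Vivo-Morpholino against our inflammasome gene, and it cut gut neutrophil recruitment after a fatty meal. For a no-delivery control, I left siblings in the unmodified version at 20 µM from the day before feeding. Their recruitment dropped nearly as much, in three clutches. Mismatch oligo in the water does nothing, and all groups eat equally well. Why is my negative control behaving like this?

The unmodified morpholino is most likely getting in and knocking down your gene, so it isn't a no-delivery control. Larvae at this age swallow their medium, and specialized mid-intestinal enterocytes take it up by pinocytosis. A day at 20 µM, continued through the meal, can deliver enough for partial knockdown without a carrier. Three clutches, an inactive mismatch and normal feeding all fit, although they don't yet prove knockdown.

The quickest test is to measure the target in dissected mid-intestines from untreated, mismatch-soaked, morpholino-soaked and Vivo-gavaged siblings, pooling about 15 to 20 per sample. Use RT-PCR across the targeted exon for a splice blocker, or protein for a translation blocker. Run 5, 10 and 20 µM alongside, and see whether knockdown tracks the loss of recruitment. Unaffected tissue dilutes the effect, so if splicing looks normal, soak in fluorescein-tagged oligo, sort the green cells from 50 to 100 guts, and compare with tagged-control cells.

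If the target is still unchanged, the next candidate is a sequence-dependent off-target effect, either in the fish or on its microbes, which a mismatch cannot exclude. A second, non-overlapping morpholino should reproduce a true knockdown, and the original should have no further effect in a mutant or strong crispant. Count total neutrophils too, in case there are simply fewer to recruit. The remaining possibility is a contaminated or mislabelled tube, especially if it was handled beside the Vivo stock. Check the paperwork and repeat with a fresh lot.

For the main experiment, use a gavaged mismatch or standard control Vivo-Morpholino at the same dose, plus vehicle gavage. Those control for the delivery group and the procedure, and this result does not invalidate your original finding.

If soaking does reduce the target, it is worth pursuing as a cheaper, gentler route that avoids gavage injury in an inflammation assay. It would also suggest that your gene acts in those enterocytes, since macrophages and neutrophils appear not to take up the oligo. A fluorescent version would let you check that, but rely on RNA or protein to establish activity, since bright vesicles may only contain trapped oligo.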